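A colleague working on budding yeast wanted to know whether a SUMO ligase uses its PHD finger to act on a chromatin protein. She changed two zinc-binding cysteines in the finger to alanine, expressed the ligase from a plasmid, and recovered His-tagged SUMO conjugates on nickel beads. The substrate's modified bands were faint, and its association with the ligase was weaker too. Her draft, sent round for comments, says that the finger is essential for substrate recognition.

The draft's claim goes beyond the experiment. Zinc holds a PHD finger together, so this ligase probably carries an unfolded segment. Such a segment can interfere with neighbouring regions even when the healthy finger contributes nothing to the reaction. Equal band intensity in the lysate would not exclude that.

She should make a version with the finger cut out at its structural boundaries and both adjoining linkers intact. A larger truncation could remove substrate contacts and produce the same misleading answer. She should then repeat the nickel purification and the binding assay with wild type, empty vector and an inactive SP-RING mutant, checking that ligase levels are comparable. The negative controls matter because yeast has other SUMO ligases.

Should the fingerless protein work, that result overrules the cysteine mutant on necessity, and the draft should call the finger dispensable under these conditions. Should it fail, she needs another junction and a self-SUMOylation check before keeping her sentence. How often such mutants mislead is poorly established, which is a reason to test hers directly.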